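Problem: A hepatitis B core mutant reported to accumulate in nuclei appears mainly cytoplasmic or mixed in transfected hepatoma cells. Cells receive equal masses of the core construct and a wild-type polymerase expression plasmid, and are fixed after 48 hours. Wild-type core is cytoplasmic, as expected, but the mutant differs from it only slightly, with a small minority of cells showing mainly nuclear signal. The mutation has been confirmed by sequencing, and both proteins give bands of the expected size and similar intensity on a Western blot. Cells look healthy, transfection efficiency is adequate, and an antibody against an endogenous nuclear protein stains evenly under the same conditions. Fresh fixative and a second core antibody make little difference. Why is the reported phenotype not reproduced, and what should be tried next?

The likeliest cause is the 1:1 dose of polymerase plasmid. Excess polymerase tends to hold core in the cytoplasm, possibly by recruiting it into packaging complexes, so a nuclear mutant can resemble wild type.

Transfect a fixed amount of mutant core with polymerase plasmid at ratios of 1:0, 1:0.05, 1:0.15 and 1:1, equalising total DNA with empty vector. Include wild-type core at each ratio and score blind. Nuclear signal that returns as polymerase falls would confirm the explanation. Then omit polymerase, or keep it below a fifth of the core plasmid's mass, for example 250 ng with 1,750 ng of core. That limit is only a starting guide, so favour the lowest dose the experiment needs.

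If core alone remains cytoplasmic, consider timing and expression level, followed by cell density, since localisation varies with the cell cycle. Compare 24, 48 and 72 hours at two DNA doses and matched confluence, always alongside wild type, which can itself be nuclear early or at low expression. Failing that, request the authors' construct and match their cell line, genotype and plasmid ratio.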